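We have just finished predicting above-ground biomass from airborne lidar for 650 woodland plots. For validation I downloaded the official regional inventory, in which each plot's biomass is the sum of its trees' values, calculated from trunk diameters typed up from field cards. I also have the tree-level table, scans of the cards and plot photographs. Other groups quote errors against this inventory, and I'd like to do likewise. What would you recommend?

Go through the inventory tree by tree before comparing it with your lidar. A 32.0 cm trunk typed as 320 cm can outweigh the rest of its plot. Because standard deviations square the errors, a few such entries could set your agreement limits while making the lidar seem to read low.

1. Summarise plot biomass by quartiles, standard deviation and extremes. Flag diameters implausible for their species, even in ordinary-looking plots, and verify that trees sum to plot totals.
2. Consult the cards and photographs. Fix only documented mistakes and recompute the totals. Keep real veteran trees, omit unrecoverable plots from the revised inventory, and keep a change log.
3. With d as lidar minus inventory, compute mean(|d|) and mean(d) ± 1.96 × SD(d) against each inventory version.
4. Present the official result for comparison with other groups and the revised result for accuracy, giving the numbers fixed and omitted. One result suffices if nothing was wrong.

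Afterwards, plot the differences and investigate isolated points, but never remove a plot for its residual alone.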